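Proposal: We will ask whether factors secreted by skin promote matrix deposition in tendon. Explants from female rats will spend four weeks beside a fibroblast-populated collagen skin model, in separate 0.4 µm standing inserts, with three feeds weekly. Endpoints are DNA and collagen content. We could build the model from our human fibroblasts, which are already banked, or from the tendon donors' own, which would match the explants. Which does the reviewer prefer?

Review: The claim depends on two living tissues staying apart for a month, although one is full of cells that crawl. Given that long, a partition may stop being a boundary, and an assay of everything in a compartment credits any newcomers to the original occupant.

Here the newcomers would be skin fibroblasts, which bring DNA and make collagen. Both endpoints would rise, and you would conclude that secreted factors had stimulated the tendon. Neither spindle shape nor collagen I staining would expose the mistake, since tendon outgrowth has both.

Use the human cells, because you can recognise them afterwards. Fibroblasts from a collagen skin model can reach a neighbouring 0.4 µm insert in about three weeks and cover its contents with cells and matrix. The route is unknown and other laboratories' results are mixed, so check your own wells. Pair some models with empty inserts, and inspect floors, insert walls and explants weekly. At harvest, photograph each explant before lifting or rinsing it, then test it, surface layer included, for a human-specific marker. Use the skin model as the positive control and unexposed tendon as the negative. Report the fraction of wells with crossover, and analyse DNA and collagen with and without them before attributing any gain to the tendon.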